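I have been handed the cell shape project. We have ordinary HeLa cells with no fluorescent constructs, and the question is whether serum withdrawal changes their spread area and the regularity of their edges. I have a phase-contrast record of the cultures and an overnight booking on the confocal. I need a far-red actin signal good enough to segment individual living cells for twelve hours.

My first thought is SiR-actin at a cautious 100 nM, with verapamil if the labelling is patchy. But that probe stabilises filaments, and six hours at that dose can give HeLa cells blebs and actin clumps. Verapamil can bring the blebbing on within an hour. I could end up attributing those ragged edges to starvation. Dropping to 30 nM would just leave me with a faint signal.

I will order SiR-XActin, whose much weaker binding disturbs actin less. It goes in at 0.5–1 µM, two hours ahead at 37°C, with no verapamil and no rinse. The serum switch needs care, because fresh medium would strip the label. Both the serum-free and the control medium must contain the same probe concentration.

Since the support is mostly the developers' own observations, I will rehearse all fourteen hours beside solvent-only wells. I want matching circularity and bleb frequency in phase contrast, and no clumps or thickened fibres in fluorescence. The smallest dose that passes and outlines most cells is the one I will use.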